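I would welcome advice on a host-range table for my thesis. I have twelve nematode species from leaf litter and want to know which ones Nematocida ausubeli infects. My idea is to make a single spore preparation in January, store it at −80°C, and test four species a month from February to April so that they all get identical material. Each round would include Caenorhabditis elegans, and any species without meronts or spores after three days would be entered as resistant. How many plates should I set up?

Allow four exposed plates per species, but change the inoculum and the controls first. N. ausubeli kept for a month at −80°C can infect essentially every C. elegans and yet fail completely in Oscheius tipulae, which fresh spores infect weakly. Your design could thus label a true host resistant with no sign of trouble. Storage probably weakens the spores, although differences between assays could also account for the contrast. Never frozen spores are your best bet, even without side-by-side proof that they do better.

1. Keep infected cultures alive through April. Time your uninfected worms to be L4 larvae or young adults on each purification day.

2. Purify, count and plate the spores within two hours of extraction.

3. Share one preparation among all the species, ideally in a single round. Apply 5 million spores in 100 µl of water to each 6 cm plate of 20 animals. Use two strains per species, since strains can differ sharply, and two plates per strain.

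4. Add spore-free plates, C. elegans and the least susceptible known host, such as an O. tipulae strain known to take the infection. That last control is what shows that the preparation can reveal a poor host. If you need several rounds, repeat all three controls each time.

5. Score meronts and spores after 72 hours at 23°C, and revisit negatives at 120 hours. Should a positive control fail, look into host strain, dose and extraction before accepting any zero.

6. Tabulate infected and total animals with the spores' storage history. Replace "resistant" with "no infection detected under these conditions". Zero among n independent animals gives a 95% upper bound of about 3/n for that inoculum, so 40 clear worms still allow an infected fraction of roughly 7.5%.

Any infection you obtain with a frozen aliquot counts, but repeat its negatives with fresh spores before they enter the thesis.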